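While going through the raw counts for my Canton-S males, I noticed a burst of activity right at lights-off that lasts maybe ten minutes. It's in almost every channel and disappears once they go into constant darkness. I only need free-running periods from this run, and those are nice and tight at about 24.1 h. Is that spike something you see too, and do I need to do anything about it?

That spike is the normal startle response to lights-off, and you don't need to do anything about it. It's routine in Canton-S and other wild-type flies, and there's often a matching one at lights-on. It's a direct reaction to the change in light, usually called masking, which is why it disappears in constant darkness while the clock-driven rhythm carries on.

Your periods are unaffected as long as you estimate them from the constant darkness data alone. I'd skip the first day of darkness to let transients settle and use the next seven to ten days, or at least five if the run was shorter. A tight 24.1 h is just what you'd hope for from this strain.

The burst would only matter if you later wanted evening peak phase or anticipation from the light-dark days. In that case, measure the gradual rise before lights-off and leave out the first half hour after it, so the software doesn't mistake the startle for the peak.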